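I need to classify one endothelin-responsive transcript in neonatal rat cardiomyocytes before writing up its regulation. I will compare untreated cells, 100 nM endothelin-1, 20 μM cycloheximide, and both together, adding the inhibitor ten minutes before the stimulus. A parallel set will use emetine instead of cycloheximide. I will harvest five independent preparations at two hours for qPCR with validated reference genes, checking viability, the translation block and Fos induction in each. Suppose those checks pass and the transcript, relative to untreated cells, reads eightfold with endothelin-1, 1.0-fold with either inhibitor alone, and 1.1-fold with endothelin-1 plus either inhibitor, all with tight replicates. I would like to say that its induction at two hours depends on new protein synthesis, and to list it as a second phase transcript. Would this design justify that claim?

An eightfold rise falling to 1.1-fold is almost complete loss of the response, and with five tight preparations it is far beyond ordinary qPCR noise. What matters is whether the inhibitors could erase it by some route other than stopping translation. Dying cells or drifting reference genes could do so, but the viability checks and validated references cover both. A peculiarity of cycloheximide is also unlikely, since emetine is chemically different and gives the same answer.

Blocking translation does more than withhold new transcription factors, however. It can stabilize short-lived messages, prevent the synthesis of repressors that end a response, and activate stress kinases. These effects generally raise transcript levels, which is why immediate early genes are often superinduced. Had the inhibitors alone raised my transcript, a failure of endothelin-1 to add anything might have meant that it was already at its ceiling. They leave it at 1.0-fold, so that explanation fails. Nor does the unchanged baseline suggest a general collapse of transcription or accelerated loss of this message.

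Could the treated cells simply have stopped responding to endothelin-1? Fos induction in the presence of each inhibitor shows that the receptor still signals to the nucleus and that a gene needing no new protein can still be switched on. It does not test every signaling branch, and I cannot strictly distinguish a protein induced by endothelin-1 from a short-lived one that must be continually replaced. Either way, though, the induction requires protein synthesis, and my claim does not identify the protein.

The single harvest cannot tell me when the transcript peaks, or whether its rise reflects transcription or stabilization. Neither is needed for a classification based on sensitivity to translation inhibitors, so more experiments would be answering a different question. Given these results, I would be confident in the design as it stands. I will write that induction at two hours depends on new protein synthesis, and list it as a second phase transcript on that basis.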